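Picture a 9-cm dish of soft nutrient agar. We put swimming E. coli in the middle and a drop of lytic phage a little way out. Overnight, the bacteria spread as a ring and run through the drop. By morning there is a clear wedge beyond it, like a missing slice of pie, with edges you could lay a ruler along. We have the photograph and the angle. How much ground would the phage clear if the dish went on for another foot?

You will want to extend those lines, but that can greatly overestimate the clearing. Dead cells eat nothing, so attractant remains in the wedge. The bacteria on either side climb that gradient, turn inward, and can rejoin. What persists is a narrow infection riding with the front and leaving a thin trail. Closure can take a day or more and well over ten centimeters, so our dish ends too soon.

To see it, first passage cells from the leading edge until their speed settles, because faster mutants distort fronts. Inoculate near the corner of a 24-cm plate, put phage about 2 cm ahead, and cover with mineral oil against drying. Photograph for about 48 hours, subtracting consecutive frames to separate the moving front from later lysis. Now plot the gap at the front. Call it steady only when its width levels off and the infection moves as fast as the front.

Would a simulation have warned us? It can miss the closure too, unless it divides infection into sequential stages and keeps nutrient separate from attractant.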